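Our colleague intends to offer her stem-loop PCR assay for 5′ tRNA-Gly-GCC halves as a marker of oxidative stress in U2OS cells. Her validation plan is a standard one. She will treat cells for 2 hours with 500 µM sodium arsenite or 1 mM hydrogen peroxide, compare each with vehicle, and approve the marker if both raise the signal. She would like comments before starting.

She should build the validation around 100 µM menadione for 2 hours, with and without 5 mM N-acetylcysteine (NAC). In U2OS cells, menadione induces plentiful halves and NAC prevents them.

Her present criterion could mislead her twice. Peroxide yields little or no cleavage in this line, so an accurate assay could fail. Arsenite yields halves that NAC does not lower, so a rise would be poor evidence that the marker reports oxidation.

Since results are mixed across laboratories, she should keep vehicle, arsenite and peroxide as comparisons, each with and without NAC. She should measure viability and check the PCR against a northern blot of the same RNA. Cell death or a different pattern would call for revising dose, time or stressor.

The redox claim also needs a sample given menadione plus a non-thiol antioxidant, as NAC may act by consuming the drug. Ascorbate is unsuitable because the pair produces peroxide.

She should advance the marker only if PCR tracks the blot and both antioxidants suppress the menadione response.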